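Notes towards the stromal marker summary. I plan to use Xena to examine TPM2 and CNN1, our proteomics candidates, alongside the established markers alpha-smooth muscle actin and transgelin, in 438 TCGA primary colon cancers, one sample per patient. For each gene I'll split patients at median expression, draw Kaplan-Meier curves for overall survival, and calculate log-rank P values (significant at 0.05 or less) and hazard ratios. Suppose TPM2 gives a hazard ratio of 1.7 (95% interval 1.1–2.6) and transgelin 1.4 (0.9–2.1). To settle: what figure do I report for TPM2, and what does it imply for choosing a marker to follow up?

A median split is arbitrary, and another threshold could move the estimates enough to swap two markers this close. However, a cut fixed in advance gives a valid comparison of the upper and lower halves, whereas searching for the best cut would inflate the effect. The threshold therefore limits any ranking without invalidating the TPM2 figure.

A related risk is treating one significant and one nonsignificant result as evidence that the markers differ. The hazard ratios differ by only about 1.2-fold, and each lies well inside the other's interval. All four genes are also expressed by smooth muscle and myofibroblasts, so in bulk tumour RNA they probably reflect much of the same stromal content.

The figure to report is an unadjusted overall survival hazard ratio of 1.7 (95% interval 1.1–2.6) for above-median versus below-median TPM2 in 438 patients, with its log-rank P value, which should be roughly 0.02 before correction for four genes. This makes TPM2 a reasonable candidate to follow up, particularly given the proteomics, but does not show that it outperforms transgelin. Transgelin should remain as the comparator, and any claim of added value would need a Cox model containing both genes as continuous variables, with stage and stromal content, followed by tissue staining.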